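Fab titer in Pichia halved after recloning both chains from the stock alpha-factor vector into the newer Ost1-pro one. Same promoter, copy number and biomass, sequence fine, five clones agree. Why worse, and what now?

Most likely Ost1-pro simply suits this Fab less well. Leader rankings vary between proteins and labs, so check them for each product. Ost1 drives cotranslational entry, which helps when translocation is limiting, but Fabs are often limited by disulfide formation and assembly, so chains may be arriving faster than they can fold and pair. Other possibilities are poorer leader cleavage, especially if the Kex2 junction or Glu-Ala spacer differs between the vectors, and a shift in the balance of heavy and light chains. With five clones agreeing, more screening is unlikely to help.

Go back to the alpha-factor strain for production. If you want to pursue it, compare both leaders with Ost1 alone, which needs no Kex2 cleavage, for yield and processing. Run medium and cell extracts from each strain, reduced and nonreduced, and blot for each chain.

Chains accumulating in the cells point to folding or export trouble, so induce at 20 to 25 °C with less methanol, if you use AOX1, and then try coexpressing PDI. Larger, smeared chains in the medium that sharpen with Endo H indicate retained pro region, which calls for restoring the old junction or adding Kex2. Plenty of free light chain with little Fab suggests that heavy chain is limiting, so try the two mixed-leader combinations or an extra heavy-chain copy.

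Compare titers with an assay that requires assembled Fab, such as CH1 capture with light-chain detection, because light chain secretes well alone and can inflate the numbers.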